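**Timing a slow response**

To compare enzymes that rupture bacteria, one watches a cell suspension lose its cloudiness. Impaired variants may lag, possibly while wall damage accumulates, and then work well. A recording just long enough for the normal enzyme misses their activity.

DNA labelling reveals whether damage slows replication. With illudin S, the slowing takes hours to develop, probably because the drug requires activation, so labelling timed for instant damage understates a mutant's defect. In each case, observation ends before the slower response arrives.

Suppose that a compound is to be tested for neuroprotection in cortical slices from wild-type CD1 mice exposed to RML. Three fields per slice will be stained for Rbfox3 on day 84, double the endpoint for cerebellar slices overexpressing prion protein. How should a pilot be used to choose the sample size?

Sample size depends on the damage available to prevent, and here that would be estimated on a date derived from accelerated tissue. Like the lagging enzyme, wild-type cortex may not have responded yet. The pilot would then suggest a negligible effect and an impossibly large experiment.

The known benchmark is wild-type cerebellum, where RML-exposed slices approximate the animal's course. Load plateaus near day 77, neuronal and synaptic loss emerges from day 140, and slices survive for comparison on days 140–168. Cortex needs its own check. Sample infected and mock slices every 28 days, through the period when infected mice lose cortical neurons if the cultures last. Calculate replicates from the difference and between-slice variance at a harvest showing clear loss.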